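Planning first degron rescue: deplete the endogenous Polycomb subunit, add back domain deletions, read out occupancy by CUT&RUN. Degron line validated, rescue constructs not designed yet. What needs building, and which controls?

Build a full-length rescue, your deletions and an empty vector in one backbone, all without the degron. Give the proteins the same small tag, such as 3xHA, distinct from anything on the endogenous subunit and away from predicted binding surfaces. Also clone full-length and key deletions tagged at the other end, since a tag harmless to the intact protein may obstruct contacts that a deletion relies on. Choose boundaries from structures or AlphaFold, preserve the NLS, and include a known binding-deficient point mutant if available.

I'd integrate at a safe harbour with a moderate promoter for near-endogenous expression. PiggyBac pools are quicker but vary more, and doxycycline induction is better if deletions might be dominant negative. Before profiling, check expression, nuclear localisation and complex assembly by co-IP, since failure of any could mimic a recruitment defect.

The essential comparisons are empty vector with and without degrader, then full-length and each deletion with degrader. Untreated rescue lines additionally show whether the endogenous protein helps recruit a mutant. Confirm depletion by western in every experiment. Before calling a domain required, check that occupancy is also lost with the tag moved.

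Use about 500,000 cells per reaction and three biological replicates, profiling the tag, a partner subunit and the relevant mark (H3K27me3 or H2AK119ub). Include IgG, with anti-tag in empty-vector cells defining background. Add a fixed proportion of foreign cells as a spike-in, because depth normalisation hides global losses.

Pilot full-length rescue at 6 and 24 hours of depletion, then use the earliest time with complete loss, before fading marks affect recruitment indirectly.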